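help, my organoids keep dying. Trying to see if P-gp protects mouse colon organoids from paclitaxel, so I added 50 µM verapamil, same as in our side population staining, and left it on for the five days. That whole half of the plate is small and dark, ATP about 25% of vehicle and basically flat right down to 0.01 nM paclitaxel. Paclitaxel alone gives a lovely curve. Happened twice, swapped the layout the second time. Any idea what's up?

The verapamil itself is almost certainly killing them. A dose of 50 µM is tolerable for a 90 minute stain, but five days brings calcium channel blockade and other toxicity. Paclitaxel should do essentially nothing at 0.01 nM, so the flat 25% points to verapamil, and your layout swap rules out position.

For the next plate:

- Run verapamil alone at 0, 1, 2.5, 5, 10, 25 and 50 µM for five days, with matched solvent. Getting about 25% ATP at 50 µM confirms it. If that half received extra DMSO, test that amount alone too.
- Take the highest dose that preserves normal morphology and about 90% of vehicle ATP, probably 5 to 10 µM, although this may only partly block P-gp.
- Better still, use tariquidar at 100 to 300 nM or zosuquidar at about 0.5 µM, with the same toxicity check. Both are much more potent.
- Add inhibitor an hour before paclitaxel, replenish both at medium changes, and normalise each curve to its own wells without paclitaxel.

Protection by P-gp should show as a lower paclitaxel IC50 with a healthy top plateau. If nothing shifts, check that your inhibitor dose increases rhodamine 123 retention in the cells before calling it negative. Organoids kept in Wnt-rich medium may express less P-gp than differentiated ones.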